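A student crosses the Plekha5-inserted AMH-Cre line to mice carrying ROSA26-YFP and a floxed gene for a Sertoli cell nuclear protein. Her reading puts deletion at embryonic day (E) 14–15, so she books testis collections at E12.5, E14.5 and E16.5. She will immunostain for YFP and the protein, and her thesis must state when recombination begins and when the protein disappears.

**1. Is E12.5 a safe negative?**

No. Essentially all Sertoli cells can already express YFP then. Published dates show only that recombination has happened by that age.

**2. What should she collect?**

She needs E11.5, sexed by PCR, plus E12.5, E13.5 and E14.5. Protein can disappear about a day after labeling, so she should score each separately.

**3. What can she claim?**

She can place onset between a negative and a positive stage. If her earliest is fully labeled, she writes "by that stage." Results differ between labs, so she must verify that E11.5 is negative.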